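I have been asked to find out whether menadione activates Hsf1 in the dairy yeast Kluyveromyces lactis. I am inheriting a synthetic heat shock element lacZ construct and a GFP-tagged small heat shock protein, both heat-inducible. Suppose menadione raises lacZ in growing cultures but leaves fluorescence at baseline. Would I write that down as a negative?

I couldn't yet. In Saccharomyces cerevisiae BY4741, reporters that agree on heat can split on peroxide, with only synthetic lacZ clearly rising. Not every lab gets the same result, and for my species and oxidant it is only a risk that I need to check.

I'll compare both readouts with mock, heat and two menadione doses, early and late, at my working density. The flat GFP could still be the accurate one. If the split persists, I'll log a candidate response, then start by measuring target mRNA and mutating the construct's heat shock elements before crediting Hsf1.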